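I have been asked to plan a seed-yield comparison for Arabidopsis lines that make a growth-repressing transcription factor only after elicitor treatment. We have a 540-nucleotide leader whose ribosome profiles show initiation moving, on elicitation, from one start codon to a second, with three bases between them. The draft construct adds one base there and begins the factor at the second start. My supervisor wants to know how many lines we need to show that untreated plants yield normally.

Before counting lines, I need a cassette that is off at rest. The extra base diverts ribosomes that initiate at the first start, but any that scan past it will still make the repressor. I could spend a season measuring the cost of that leak.

I will keep the whole leader and make two further changes together, since either alone may still leak. The first start gets a strong plant context, adenine-rich with a purine at −3. The gap gets a 15-nucleotide spacer, such as five histidine codons. That makes 3 + 1 + 15 = 19 intervening bases, so the decoy stays out of frame. I must avoid extra starts and any decoy-frame stop before the payload.

Elicited bypass can survive these edits, but the evidence comes from one leader. I will therefore compare mock and elicited samples by immunoblot, alongside frameshift-only, context-only and spacer-only versions, and check that mRNA stays level. Then I can size the yield comparison from our usual plant-to-plant variation, using independent stable lines that are quiet at rest and still inducible.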